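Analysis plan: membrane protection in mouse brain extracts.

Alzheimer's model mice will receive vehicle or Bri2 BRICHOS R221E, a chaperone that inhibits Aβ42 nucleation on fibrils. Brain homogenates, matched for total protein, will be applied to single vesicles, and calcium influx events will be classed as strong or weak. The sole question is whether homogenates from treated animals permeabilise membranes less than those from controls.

We will compare the groups directly. BRICHOS R221E suppresses strongly permeabilising oligomers of recombinant Aβ42 even after they form, which matters when lost influx is used to infer their origin. Our endpoint is membrane damage itself, and a reduction counts equally whether oligomers are absent or inactive.

We will average technical replicates within each mouse and estimate the treatment difference, with a confidence interval, for each event class. Lower counts will be reported as reduced membrane-permeabilising activity.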